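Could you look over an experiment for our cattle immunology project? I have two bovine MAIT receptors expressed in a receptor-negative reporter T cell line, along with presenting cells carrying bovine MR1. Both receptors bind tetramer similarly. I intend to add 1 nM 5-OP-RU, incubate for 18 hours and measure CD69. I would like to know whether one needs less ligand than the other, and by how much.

Cut the incubation to about 4 hours. CD69 accumulates and then flattens out, so 18 hours may let an inefficient receptor draw level with an efficient one. You could get matching signals even if one needs around ten times more ligand early on.

That timing has been tested only narrowly, and your bovine receptors may behave differently. Try 2, 4, 6 and 20 hours first, and settle on a point where the better line has cleared background but is still gaining signal.

Next, replace your single concentration with a series from 0.0001 to 1 nM, since one dose cannot tell you the size of the gap. Pick a CD69 intensity on the rising part of both curves. Divide the concentration the poorer line needs to reach it by the concentration the better line needs, and you have your fold difference.

Check that surface CD3 matches, and include vehicle and receptor-negative wells. Finally, give each line plate-bound anti-CD3 for the same short period. Unequal responses there would suggest that the cells themselves differ in signalling capacity.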